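Calipers are supposed to tell you how big a tumor is. In a mouse's cheek, though, they grip the surrounding muscle as well, so a tiny tumor reads large. Divide a later size by that padded baseline, and growth looks far smaller than it was. Any ratio shrinks when its denominator takes in something extra.

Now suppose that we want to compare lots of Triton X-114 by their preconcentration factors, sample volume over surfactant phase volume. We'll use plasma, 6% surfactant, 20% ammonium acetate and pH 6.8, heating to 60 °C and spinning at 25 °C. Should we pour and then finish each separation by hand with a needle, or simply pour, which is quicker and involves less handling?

Ask what goes into the denominator. If it is everything that didn't pour out, any leftover liquid will pad it. Our tumor is the surfactant phase, and our muscle is salty water. You couldn't deduce its position from the mouse, but at 20–30% ammonium acetate this mixture has aqueous layers both above and below the surfactant. Pouring removes just the one above. Every lot would look worse than it is, and differences in trapped water could pass for differences in quality.

So take the first route. The tumor needs imaging, whereas we can physically remove our padding. Decant, put a microsyringe right down to the bottom, and slowly pull out the lower layer. Then measure the viscous phase, before any solvent goes in.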